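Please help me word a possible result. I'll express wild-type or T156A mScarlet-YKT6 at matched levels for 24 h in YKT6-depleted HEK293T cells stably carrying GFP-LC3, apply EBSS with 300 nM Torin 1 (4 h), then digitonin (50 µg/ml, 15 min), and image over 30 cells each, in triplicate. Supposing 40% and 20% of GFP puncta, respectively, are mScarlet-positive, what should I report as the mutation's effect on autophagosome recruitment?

The comparison depends on the GFP puncta being autophagic membranes, so it is worth asking whether they could be GFP-LC3 aggregates left behind by digitonin. Aggregation is mainly a problem with strong transient overexpression. Your reporter is stable, and starvation with Torin 1 produces abundant lipidated LC3, which stays on membranes while digitonin releases the cytosolic pool. Both constructs also go into the same reporter line at matched levels. A minority of irrelevant puncta would therefore dilute both percentages similarly, and would not create a twofold difference.

The drop from 40% to 20% is 20 percentage points, or 50% relative to wild type. Calculate its uncertainty from the three replicate means. Provided the replicates agree, you can write:

"T156A reduced YKT6 recruitment to autophagosomes, approximately halving the proportion of GFP-LC3 puncta positive for mScarlet-YKT6 (20% versus 40% for wild type; three replicates, over 30 cells per condition in each)."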